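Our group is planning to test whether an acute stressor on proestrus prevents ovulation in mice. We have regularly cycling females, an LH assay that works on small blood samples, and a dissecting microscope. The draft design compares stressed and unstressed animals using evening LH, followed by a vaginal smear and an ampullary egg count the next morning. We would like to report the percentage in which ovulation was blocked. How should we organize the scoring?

Make one important change: whenever an ampulla is unswollen or empty, search the rest of that oviduct. Eggs pass out of the ampulla with time, so a mouse that ovulated early can look blocked on both your evening LH and your morning count.

1. Harvest about 16 to 17 hours after the expected LH peak. Keep both oviducts whole by taking the ovary and a little uterus with each. Your unstressed mice should have cumulus-enclosed eggs in swollen ampullae at this hour.
2. Working under the microscope in buffered saline, pierce any swollen ampulla and count the eggs.
3. For every unswollen or empty ampulla, use fine needles to open the tube all the way to the uterus. Write down the location of the eggs as well as their number, and mark any damaged oviduct.
4. Score ampullary eggs as approximately normal timing and eggs further down as suspected early ovulation. Reserve "no ovulation detected by collection" for mice with two fully searched, empty oviducts. Even these might have ovulated later.
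5. Call surges from the hormone data alone. You can use your assay's proestrous morning mean plus three standard deviations as the threshold.
6. Report a table of surge status by ovulation class in place of a single percentage blocked. Eggs occasionally appear in the ampulla without a detected surge, and a marginal surge may yield none. The smear cannot decide these cases, because it tracks estradiol exposure.

Expect eggs beyond the ampulla in a minority of mice lacking a surge, perhaps a tenth. The evidence is thin and cohorts vary widely, so establish your own rate.

If you find them, confirm the timing with an earlier harvest in new animals. Their position does not prove that LH surged early, and the trigger is unknown. To look for it, sample every 15 minutes initially from stress onset, bleeding unstressed controls equally.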